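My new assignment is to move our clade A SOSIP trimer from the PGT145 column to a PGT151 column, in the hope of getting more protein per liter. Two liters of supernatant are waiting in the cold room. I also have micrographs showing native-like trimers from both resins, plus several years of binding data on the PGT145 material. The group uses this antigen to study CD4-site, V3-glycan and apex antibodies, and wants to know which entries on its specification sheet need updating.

At first I thought I could recheck only the apex and interface entries. That would assume a column affects only the site it grips. In fact it selects complete trimers, whose glycans may differ from top to bottom, and good micrographs cannot exclude that. Every entry is open.

My working prediction is that VRC01 and PGT121 binding will rise after the move, along with fusion-peptide binding, while apex and 3BC315 binding may fall. Those directions come from a lone clade C genotype, so ours could differ in sign as well as size.

I will start with the records. Our disappointing yield already hints that the historical material is a narrow subset. Low PGT145 stoichiometry or shallow or plateauing neutralization curves would add to that suspicion, and complete neutralization would not remove it.

The decisive experiment is to mix the two liters and send a third each through PGT145, PGT151 and 2G12, my less selective benchmark. I will log recovery and use one size-exclusion procedure throughout. Comparing new protein with archived data would confuse the column with the harvest.

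All three products then go onto the surface plasmon resonance instrument at equal capture, against antibodies covering every major cluster from apex to gp41. I must resist dividing everything by VRC01, because a rise there would make unchanged epitopes look diminished.

I will tabulate response and dissociation separately, since PGT121 may barely dissociate from any product yet reach different levels. From Fab titrations, I will calculate Fabs per trimer as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).

Aliquots will also go for site-specific glycan mass spectrometry. Total Man9 can run opposite to Man9 at particular sites, and I will treat any link with binding as a correlation.

Finally, I will choose by our three target regions. If neither candidate serves them all, I will suggest 2G12 or a defined mixture and write the specifications for that material.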